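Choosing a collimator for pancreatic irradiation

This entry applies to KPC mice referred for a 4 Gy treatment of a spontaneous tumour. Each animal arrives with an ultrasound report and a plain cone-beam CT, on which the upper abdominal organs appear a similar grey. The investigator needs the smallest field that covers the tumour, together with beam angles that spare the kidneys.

1. Inject Fenestra LC intravenously at the supplier's dose one day before planning. Field size depends on a boundary that plain CT cannot show, and this liver agent gradually enters even stroma-rich, poorly perfused KPC tumours.
2. Acquire the planning scan at about 24 hours. An unenhanced tumour at one hour is no reason to cancel it.
3. Identify liver and spleen anatomically, then find the separate, unevenly bright mass. Intensity alone misleads because parts of the tumour can match liver.
4. Contour the whole mass, including areas as dark as kidney. Thresholding could drop these and leave the field too small.
5. Compare the contour with ultrasound. Experience with this uptake is limited, and adjacent diseased pancreas might also enhance.
6. Select a collimator covering the contour plus your motion and setup margin, then angle beams away from the kidneys.
7. Inspect residual contrast before redosing for a replan, because it can persist for at least six days.
8. In validation animals, stain for γH2A.X one hour after 4 Gy to confirm targeting. Tumour should be positive and spared kidney negative, although neighbouring duodenum often stains.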